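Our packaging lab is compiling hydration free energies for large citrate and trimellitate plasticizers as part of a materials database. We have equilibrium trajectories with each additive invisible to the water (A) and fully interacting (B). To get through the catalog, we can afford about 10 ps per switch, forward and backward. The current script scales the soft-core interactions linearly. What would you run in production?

Additives this big trap water during linear growth and expel it irreversibly. I would layer enveloping distribution sampling over your soft-core potentials:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]

Measure the gap U_B − U_A at both ends, obtaining averages μ and standard deviations σ. Slide E linearly from μ_A to μ_B, and start at s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). This negative value makes the gap chase E, so trapped water is pushed out early. Include E's movement in the work, and add μ_B to Bennett's A-to-B estimate. Before production, compare dissipation against your current script.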